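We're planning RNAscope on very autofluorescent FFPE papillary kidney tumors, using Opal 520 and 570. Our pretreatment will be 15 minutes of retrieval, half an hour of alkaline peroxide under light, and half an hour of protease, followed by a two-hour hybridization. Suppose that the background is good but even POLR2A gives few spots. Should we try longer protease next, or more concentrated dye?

Look first at how the order keeps your reagents away from the roughest chemistry. We tend to assume that a destructive treatment leaves nothing to detect, although a sturdy portion may be all we need. Collagen IV still gives a strong mass spectrometry signal after collagenase digestion, probably because its end domains resist the enzyme.

In your assay, the sturdy portion is the finished amplification tree, though the evidence is only qualitative. Bleaching before the probes bind impairs staining, probably because alkali breaks down their targets. You could end up discarding good blocks as RNA-poor, and neither protease nor dye would restore lost targets.

Change the order first. Hybridize, apply AMP1–3, and then bleach, before the first HRP reagent or Opal. Use fresh 4.5% hydrogen peroxide with 24 mM NaOH in PBS for 30 minutes on a white lightbox. Rinse thoroughly, since residue could impair HRP. If POLR2A counts still trail those on an unbleached neighboring section, shorten the bleach and keep it after AMP3.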